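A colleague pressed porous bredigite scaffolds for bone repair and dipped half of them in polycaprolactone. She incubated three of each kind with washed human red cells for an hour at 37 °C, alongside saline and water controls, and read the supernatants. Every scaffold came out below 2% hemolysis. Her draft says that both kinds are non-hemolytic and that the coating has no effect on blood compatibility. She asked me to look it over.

Her data support only the sentence "no hemolysis was detected at one hour." Bredigite keeps dissolving and changing the liquid around it. Scaffolds that match early can be tens of percentage points apart a day later, so she may have stopped before the coating could matter.

She should repeat the assay with separate triplicate tubes for 1 and 24 hours, holding mass, volume and buffer constant. Each time needs its own saline control, water-lysed control and cell-free scaffold blanks, because cells age and ceramics shed particles.

After pelleting the cells, she should spin the supernatant again, take A as absorbance at 541 nm minus that at 700 nm, and subtract the matching blank. Percent hemolysis is 100 × (A_sample − A_saline)/(A_water − A_saline), with all terms from the same time.

The draft should report both readings and judge the coating on the later one. Evidence for delayed lysis is narrow, so only the repeat will show whether bredigite causes it. Closed tubes probably exaggerate damage, and a high value would warrant follow-up without proving harm in vivo.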